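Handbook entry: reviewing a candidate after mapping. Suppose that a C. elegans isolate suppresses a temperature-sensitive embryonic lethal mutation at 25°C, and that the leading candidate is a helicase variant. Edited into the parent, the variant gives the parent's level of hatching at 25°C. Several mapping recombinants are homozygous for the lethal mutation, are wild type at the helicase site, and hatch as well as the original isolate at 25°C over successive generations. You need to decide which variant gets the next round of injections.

Drop the helicase variant in the ordinary way. A negative result from an edited line needs more work when the isolate's rescue might still depend on the candidate. As one worm allele shows, a real suppressor can be nearly silent when rebuilt and tested at the standard temperature. In that situation, you would retest beside the parent about half a degree cooler and revert the candidate in the isolate before rejecting it. Here, however, the recombinants lack the variant and keep full rescue, which already shows that the rescue doesn't need it.

1. Record the recombinants' genotypes at both sites. They retain the lethal mutation, so their survival reflects suppression, and they carry the normal helicase, so that suppression comes from something else.
2. File their hatching counts beside those of the original isolate. The equal rescue is what justifies the decision, since a clear reduction would have left room for a contribution from the helicase.
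3. Skip the cooler assay and the reversion for this variant. Recombination has already removed it from a suppressed background, and a small effect at another temperature would not account for rescue that persists without it.
4. List the variants shared by the fully rescued recombinants. The cause should travel with the rescue, so these are the useful candidates.
5. Choose the strongest of them, edit it into the parent, and score hatching at 25°C beside the unedited parent. The parent supplies the baseline, and checking the temperature at the plates keeps the comparison fair. Judge this new candidate on its own evidence.
6. Keep the original isolate and the recombinants frozen, because later candidates may need testing in them.

Mark the helicase variant as not required for rescue, and give the next injections to the best candidate from step 4.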